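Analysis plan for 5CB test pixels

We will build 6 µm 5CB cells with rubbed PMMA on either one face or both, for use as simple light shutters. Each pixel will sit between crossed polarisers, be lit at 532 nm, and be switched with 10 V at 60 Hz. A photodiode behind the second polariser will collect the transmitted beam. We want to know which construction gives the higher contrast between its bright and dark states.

The outcome will be the raw off/on transmission ratio, with only the detector background subtracted.

Raw switching ratios are misleading in a related setting, where confocal Raman intensities from different depths of a 5CB cell are used to infer molecular reorientation. There, changes in signal collection imitate different anchoring, and each spectrum needs dividing by its 625 cm⁻¹ band. In this study, the transmitted light is itself the quantity of interest. Any optical change that brightens or darkens a pixel is part of its performance, so dividing it out would remove something we intend to measure.

The analysis will proceed as follows.

1. We will let the source stabilise, cross the polarisers, and confirm that the photodiode is linear over the required range.
2. We will mount each cell at normal incidence, with its rubbing direction at 45° to the first polariser and the beam entirely within the pixel. Temperature and geometry will be the same for all cells.
3. We will record the background D with the source blocked.
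4. We will record the settled signal I_off without voltage and I_on with voltage, averaging over many drive periods, for five switching cycles.
5. We will calculate contrast as C = (I_off − D)/(I_on − D). If the dark-state signal cannot be distinguished from the background, we will report a lower bound.
6. We will average the cycles for each pixel and the pixels for each cell, treating separately built cells as the independent replicates.
7. We will report the mean contrast and its confidence interval for each construction, together with the bright-state signal and an interval for the difference in contrast.

We will adopt the construction with the higher contrast if that interval excludes zero. Otherwise, we will choose the single-coated cell because it is simpler to make.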